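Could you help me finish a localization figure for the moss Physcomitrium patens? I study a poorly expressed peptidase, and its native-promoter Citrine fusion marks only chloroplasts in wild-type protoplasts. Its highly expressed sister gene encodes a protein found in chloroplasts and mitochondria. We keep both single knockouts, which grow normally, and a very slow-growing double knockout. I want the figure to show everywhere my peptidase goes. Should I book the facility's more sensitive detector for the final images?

Start with your sister-gene knockout, because an abundant, redundant paralog can leave a location undetectable even with better imaging. Transfect your existing construct into that line and wild type together, stain mitochondria, and compare single optical sections at equal settings. Add a strongly driven fusion in wild type as a second test. If mitochondria light up in both the knockout and the overexpressing cells, targeting is supported. Overexpression alone might just misroute the protein. Label every panel with its genotype and promoter. Evidence for this effect is limited, so check whether restoring the sister gene reverses it.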